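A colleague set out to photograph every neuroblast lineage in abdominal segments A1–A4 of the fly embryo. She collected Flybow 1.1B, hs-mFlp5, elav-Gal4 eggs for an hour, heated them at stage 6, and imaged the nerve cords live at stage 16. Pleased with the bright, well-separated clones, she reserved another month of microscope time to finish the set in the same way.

She should change the schedule first. Recombination probably happens after neuroblasts leave the neuroectoderm, often beyond their first division, so repetition will mostly supply more early lineages. She should keep a stage 5–8 cohort for those and shock a separate cohort at stage 11 for late ones such as NB3-3 and NB5-4. Because this explanation is an inference, she should log lineages by cohort and move shocks toward the delamination of scarce ones. Many clones will still lack first-born neurons, so identification should rest on position and the remaining axons.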